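An acceptance rule drawn from typical examples fails selectively, removing the real cases that lack its chosen trait.

Biochemists map drug binding sites with a light-activated analogue, often accepting only sites where excess drug blocks labelling. With weak, greasy drugs, a real site can fail that test, possibly because the analogue binds more tightly or both molecules fit together.

Microscopists often count an inhibitory synapse only if it contains the scaffold protein gephyrin. Among cortical synapses made by parvalbumin neurons, it is undetectable more often on cell bodies than on dendrites, so cell bodies are shortchanged. In both fields, repetition preserves the omission.

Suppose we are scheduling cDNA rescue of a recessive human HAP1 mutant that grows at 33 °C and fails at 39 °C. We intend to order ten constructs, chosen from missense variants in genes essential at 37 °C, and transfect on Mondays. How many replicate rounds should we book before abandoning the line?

Missense status and essentiality act here as blocked labelling and gephyrin do above. If the causal gene lacks either, every round will be negative, and we may abandon a solvable line. Mouse cells can become temperature-sensitive through complete loss of a gene required only at high temperature. Treat that as a possibility in HAP1, and settle the panel before booking replicates.

1. Allow a day at each temperature, then stain DNA, tubulin and actin to identify the failing stage.
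2. Keep hemizygous or homozygous variants absent from the parent, including nonsense, frameshift and canonical splice changes.
3. Rank by relevance to the defect, without penalizing dispensability at 37 °C. Include both heat-labile and heat-required candidates.
4. Spend replicates on comparing wild-type and mutant cDNA for any rescuing gene.
5. Reserve time to knock it out in the parent, recovering clones at 33 °C. Compare 33, 37 and 39 °C, and test whether re-expression reverses any heat sensitivity.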